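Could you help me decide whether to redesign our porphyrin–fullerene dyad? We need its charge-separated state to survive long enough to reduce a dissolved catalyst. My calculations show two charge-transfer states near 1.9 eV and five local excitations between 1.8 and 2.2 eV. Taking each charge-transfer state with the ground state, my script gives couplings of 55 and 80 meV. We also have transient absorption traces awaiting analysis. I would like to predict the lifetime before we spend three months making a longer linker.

Your charge-transfer (CT) states sit among five local excitations, yet your script handles only two states at once. Those couplings should not drive a synthesis decision until you recompute them.

Mixing with neighbouring states can contaminate the off-diagonal charge element, which the two-state formula multiplies by the energy gap. The distant ground state is therefore vulnerable. Recombination couplings can come out 30 to 100 times too large, even for fairly pure CT states, while separation couplings tend to shift at most about threefold either way. Because rates scale as V², your predicted lifetime could be three to four orders of magnitude too short.

I would use multistate fragment charge difference, as follows.

1. Calculate the excited states with an optimally tuned range-separated functional.
2. Assemble the complete donor-minus-acceptor charge matrix, Δq, for the ground state, both CT states and all low-lying local excitations, including the bright ones.
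3. Diagonalize Δq. Assign eigenvectors with eigenvalues near 0 to a neutral block and those near ±2 to CT blocks.
4. Transform the adiabatic Hamiltonian into that basis, then rediagonalize within each block. The elements connecting blocks are your couplings.
5. Repeat with higher states until the values settle, especially for recombination.
6. Get driving forces from relaxed geometries with state-specific solvation. Linear-response solvation can leave CT energies several tenths of an electronvolt higher.
7. Calculate Marcus–Levich–Jortner rates for all channels and combine them with internal conversion in a kinetic model to obtain the lifetime. This assumes weak coupling and localized states.

Findings differ between laboratories, and either coupling might survive intact, so do not simply divide by a correction factor. Compare both treatments for your dyad, then test the kinetics against your traces. Agreement is only indirect support, because inverted-region rates depend sharply on driving force and reorganization energy. Consider the longer linker if the lifetime still falls short.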